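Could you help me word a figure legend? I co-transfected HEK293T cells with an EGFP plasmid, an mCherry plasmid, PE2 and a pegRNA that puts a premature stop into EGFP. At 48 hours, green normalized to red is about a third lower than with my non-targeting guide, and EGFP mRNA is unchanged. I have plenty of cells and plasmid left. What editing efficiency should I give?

Give a sequenced value, because a third is probably too high. A targeted nickase can reduce EGFP protein without editing the gene or lowering its mRNA, and your control misses that.

Repeat both groups alongside the same pegRNA with Cas9 H840A lacking reverse transcriptase. At 48 hours, measure fluorescence and deep-sequence the target. Report exact intended edits over all aligned reads, with indels listed apart. Show the background as one minus the ratio of normalized nickase signal to non-targeting signal. Until then, write "EGFP reduction" and say that editing is unmeasured and likely lower.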